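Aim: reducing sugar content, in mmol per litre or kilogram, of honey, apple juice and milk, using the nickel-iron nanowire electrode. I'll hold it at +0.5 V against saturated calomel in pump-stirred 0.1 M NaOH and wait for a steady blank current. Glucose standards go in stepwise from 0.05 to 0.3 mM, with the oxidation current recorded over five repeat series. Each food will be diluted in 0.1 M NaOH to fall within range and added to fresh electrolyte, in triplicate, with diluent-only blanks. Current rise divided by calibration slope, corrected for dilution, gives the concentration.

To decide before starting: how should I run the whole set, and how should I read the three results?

Let's start with what makes the current. In alkali at this potential, nickel oxyhydroxide oxidises molecules reaching the surface. Current per mole depends on diffusion, reaction rate and electrons transferred, so we aren't simply counting reducing groups.

Honey and apple juice contain mainly fructose and glucose, which diffuse alike and should respond fairly similarly. Milk's sugar is almost entirely lactose. Its diffusion coefficient is roughly a quarter lower, and its bulk is likely to slow surface oxidation too. We should expect a lower molar slope, plausibly by tens of percent. If it were 60% of the glucose slope, for illustration, milk containing 140 mmol/L would read 84, with excellent triplicates and clean blanks. Spiking with glucose would not expose the error.

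Now imagine these foods without reducing sugar. Would we still see current? Ascorbate and phenolics oxidise, but at roughly a few millimolar against several hundred millimolar sugar in juice, they should add little. Sucrose deserves a check because nickel can oxidise nonreducing carbohydrates too. At roughly a tenth of the juice's reducing sugar on a molar basis, it would add about 10% if it responded as strongly as glucose, and probably adds less.

Milk protein could hide signal by fouling, although dilution of about a thousandfold limits that. We can run milk last and recheck a standard afterwards.

So we should calibrate glucose, fructose and lactose separately over the working range, and test sucrose once. If the fructose and glucose slopes agree, we use glucose for honey and juice, and otherwise use a representative mixture. For milk we use the lactose slope, ideally by standard addition. We report honey as mmol/kg and juice as mmol/L of monosaccharide equivalents, roughly 4,000 and 500 respectively, and milk as lactose, roughly 140 mmol/L. The glucose slope alone would probably underreport milk substantially.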